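A release test measures how quickly a drug leaves lipid vesicles by collecting it beyond a membrane. Nylon membranes can withhold some drug, possibly because vesicles associate with them, giving a false appearance of sustained release. Extracting the used membrane exposes the retention.

A radiolabelled peptide can similarly remain on its glass vial when only micrograms are present. The liquid tests well, but the dose falls short, as counting the emptied vial reveals. In both cases, supposedly inert equipment collects dissolved material.

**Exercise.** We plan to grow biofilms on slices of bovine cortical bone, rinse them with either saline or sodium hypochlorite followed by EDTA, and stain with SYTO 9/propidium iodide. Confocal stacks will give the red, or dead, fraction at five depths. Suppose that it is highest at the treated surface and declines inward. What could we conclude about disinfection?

**Solution.** The plan treats bone as an inert holder, although porous solids can accumulate substances from solution. Bone matches the nylon or glass, and stain matches the drug or peptide. Those methods collect the liquid and come up short. Microscopy examines the solid, so retained red dye would make killing read high.

Root dentin, another mineralised collagen tissue, gives specific grounds for doubt. After hypochlorite, especially with EDTA, it can stain red without bacteria, most strongly near the exposed surface. Erosion probably lets it retain dye. Whether bone does so needs testing, and until then the gradient does not establish killing.

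Prepare all slices without hypochlorite. Put uninfected slices through each entire treatment and image the same five depths with unchanged settings. A red gradient there would demonstrate background that saline controls miss. Unless high magnification reliably separates bacteria from matrix, report red/total as confounded and compare the rinses by culture.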